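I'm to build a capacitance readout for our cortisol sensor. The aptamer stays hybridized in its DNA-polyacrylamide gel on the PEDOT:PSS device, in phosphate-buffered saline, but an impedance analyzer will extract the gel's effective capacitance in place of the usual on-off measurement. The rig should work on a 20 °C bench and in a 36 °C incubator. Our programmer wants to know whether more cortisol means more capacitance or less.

I can't give her a direction from one bench run. Cortisol can raise this gel's effective capacitance when cool and lower it when warm. That's established for only one aptamer, whose transistor signal also reverses and goes quiet around 25 to 30 °C. Probably temperature shifts the conformations of the unbound DNA, but I don't need the cause to test ours.

I'll record capacitance after dosing minus capacitance before, at 20, 25, 35 and 36 °C. The dose should nearly saturate, so I'll go well beyond the solution dissociation constant to allow for weaker apparent binding in the gel. Repeats must agree, and vehicle and nonspecific DNA runs must stay level. If those flip too, I should suspect an artifact.

A blank response wouldn't prove that binding had stopped. I'd take the free aptamer to the titration calorimeter at that temperature and compare its heats with dilution alone.

She gets one polarity if the sign holds throughout. If it doesn't, I'll first try a fixed, responsive temperature with its own calibration, treating that as an untested design.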